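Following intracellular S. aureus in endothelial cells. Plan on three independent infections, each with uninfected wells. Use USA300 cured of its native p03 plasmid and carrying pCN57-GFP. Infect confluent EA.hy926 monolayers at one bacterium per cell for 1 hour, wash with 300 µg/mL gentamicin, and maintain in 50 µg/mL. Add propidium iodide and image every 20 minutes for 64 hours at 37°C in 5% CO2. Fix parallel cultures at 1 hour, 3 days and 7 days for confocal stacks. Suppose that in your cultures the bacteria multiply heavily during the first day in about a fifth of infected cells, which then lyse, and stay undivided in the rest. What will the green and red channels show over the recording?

If this recording misled me while the uninfected wells looked perfect, I would first suspect that I had equated green with alive. GFP is stable, so a dead coccus can glow until it is degraded, while a live one can dim in an acidic compartment or bleach over roughly 190 exposures. Propidium iodide won't settle this, because an intact host membrane keeps it away from the bacteria. That matters for claiming viable persisters, but with modest illumination it is unlikely to erase the contrast between a few cocci and a cell packed with them.

Could I instead lose the label? Without selection the plasmid can be lost, but that requires division. The undivided bacteria will keep it, and one day's expansion should leave most of the others green.

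I also wonder whether curing p03 and expressing GFP makes the strain unrepresentative. That plasmid mainly carries resistance genes, including the erythromycin resistance that would obstruct selection of pCN57, whereas the main invasion and lysis genes are chromosomal. A GFP burden could shift timing or proportions slightly, but the two fates are already given here, so it would not change the picture.

I therefore expect about a fifth of infected cells to show green dots expanding into bright clusters during the first day. As each cell's membrane fails, its nucleus will turn red, and the green mass will disperse or linger in the debris. Gentamicin should stop the released bacteria from overgrowing the well, and some may later stain red. The other infected cells should retain one or a few green dots, some gradually fading, with unstained nuclei through 64 hours. Red events should thus cluster around the first day and then fall towards the uninfected background. I would need to plate lysates before calling the remaining dots alive.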